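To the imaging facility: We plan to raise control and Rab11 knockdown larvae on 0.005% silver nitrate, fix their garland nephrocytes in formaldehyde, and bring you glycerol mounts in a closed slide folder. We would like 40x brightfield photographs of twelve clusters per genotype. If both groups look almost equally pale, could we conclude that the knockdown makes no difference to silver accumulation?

Your comparison relies on the colour of a deposit to reveal its presence. When that colour depends on past illumination, a full cell can resemble an empty one. Silver inclusions that have seen little light can be merely yellowish, so your controls could look as blank as defective cells, and you would dismiss a real effect.

Pale pictures would therefore settle nothing. About 10 seconds of mercury-lamp light through the DAPI filter turns these inclusions permanently brown, probably by reducing silver compounds to metal. We will focus in brightfield, give that timed exposure to every cluster, including any that look empty, and then photograph with camera settings fixed on an exposed control. Please also send larvae raised without silver. Compare the genotypes once the fed controls show brown granules and the silver-free cells, equally exposed, show none.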